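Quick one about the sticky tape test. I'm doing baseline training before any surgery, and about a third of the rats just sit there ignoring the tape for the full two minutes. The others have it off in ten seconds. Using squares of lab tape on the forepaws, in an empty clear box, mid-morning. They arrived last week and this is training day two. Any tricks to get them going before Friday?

They're most likely freezing because the box and handling are still new, which is common on day two. Handle them for five minutes twice daily, let cagemates explore the box together, and give each rat five minutes to settle before trials. Dim the lights, cover three sides and add a little home bedding, keeping it clear of the tape. Testing in the home cage with cagemates removed is often the quickest fix.

Watch what the slow ones do. If they're crouched and motionless, it's fear. If they're dozing, test nearer lights-off. If they walk around unbothered, they probably barely feel the tape, so try stickier cloth tape or adhesive dots about 12 mm across, pressed evenly onto the hairless part of the paw.

Run three trials daily, a few minutes apart, with the same handler and a treat afterward. Record contact and removal times separately, since that distinguishes not noticing from struggling to remove it. Make any changes for all the rats now, then keep them after surgery.

Most should come around within three to five days. Aim for removal within about 20 seconds on two consecutive days, and use the last session as baseline. Any still timing out on Friday should get later surgery or be excluded from this test before randomization, because they can't show a deficit.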